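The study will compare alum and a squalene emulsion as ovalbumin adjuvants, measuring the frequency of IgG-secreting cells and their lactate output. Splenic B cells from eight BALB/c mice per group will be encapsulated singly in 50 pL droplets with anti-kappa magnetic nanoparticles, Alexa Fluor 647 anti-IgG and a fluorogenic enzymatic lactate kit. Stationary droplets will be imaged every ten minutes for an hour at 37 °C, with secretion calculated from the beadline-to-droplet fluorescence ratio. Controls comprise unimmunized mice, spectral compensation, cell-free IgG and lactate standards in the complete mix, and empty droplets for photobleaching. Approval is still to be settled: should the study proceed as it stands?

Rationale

Both measurements are taken from one small compartment, so each must be credible in the presence of the other. Lactate dye bleeding into the far-red channel would raise droplet background and lower the beadline ratio, imitating weaker secretion. Spectral compensation and IgG standards in the complete mix address this, along with any direct chemical effect on antibody capture.

Surface immunoglobulin could also attract nanoparticles and anti-IgG, making a memory cell resemble a secretor. That staining would be confined to the cell and soon become steady, whereas secretion builds along the beadline. Repeated imaging can separate them, and unimmunized mice establish the baseline.

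The kit's effect on living cells is less well covered. Its enzymes, buffer and probe will surround each cell for an hour, and some formulations generate peroxide as they consume lactate. In 50 pL, one femtomole amounts to 20 µM, so the most glycolytic cells could receive the largest insult. A cell silenced this way would be scored as a nonsecretor. Cell-free standards cannot reveal that, and unimmunized mice contribute few secretors to lose. Nor need the error cancel between groups, since the adjuvants may induce different metabolic states. The chemistry is unspecified, so this is a risk, but it bears directly on the main comparison.

Movement of the fluorescent product also deserves attention. Resorufin, common in such kits, can pass between droplets, making a quiet cell beside an active one appear to produce lactate. Uniform standards would conceal this because there is no gradient, and brightening of empty droplets could distort the bleaching correction.

The study should be approved to start after one short pilot with two checks. Splenic B cells from an immunized mouse should be split and run with and without the kit, comparing secretor frequency and rate, and lactate-loaded droplets should be imaged among blanks for the full hour. Both may well pass, but the present controls leave enough doubt to justify holding the cohorts until they do.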